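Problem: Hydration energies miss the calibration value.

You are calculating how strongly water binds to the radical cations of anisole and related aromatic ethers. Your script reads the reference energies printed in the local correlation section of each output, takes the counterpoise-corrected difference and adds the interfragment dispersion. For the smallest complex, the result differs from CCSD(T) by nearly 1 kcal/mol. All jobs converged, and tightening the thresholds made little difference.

Likely cause: The script is probably collecting quasi-restricted orbital (QRO) energies. HFLD needs those orbitals to calculate dispersion, but their reference energy can produce an error of this size in such complexes. Tighter correlation thresholds cannot repair the Hartree–Fock term.

Remedy: Go back to the converged unrestricted Hartree–Fock (UHF) energies from before the orbital transformation. Subtract the two ghost-basis fragment energies from the complex energy, then add your existing dispersion value, which needs no recalculation. Do this even if UHF has given you bad MP2 results, because that failure does not predict HFLD accuracy.

Verification: Compare with CCSD(T) again, and look up ⟨S²⟩ for each cation and complex. Restricted open-shell and QRO totals deserve consideration only where contamination is strong, with about 0.2 above the ideal 0.75 serving as a loosely supported warning level.

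If the error persists: Decompose the DLPNO-CCSD(T) interaction energy. Substantial nondispersive correlation, typical of hemibonding, calls for the full method whichever reference you use.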